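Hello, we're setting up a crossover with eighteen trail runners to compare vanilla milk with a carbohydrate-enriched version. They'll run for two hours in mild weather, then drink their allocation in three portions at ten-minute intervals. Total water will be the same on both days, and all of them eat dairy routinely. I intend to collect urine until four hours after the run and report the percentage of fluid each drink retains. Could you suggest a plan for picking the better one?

Add stool records to both visits. Even regular dairy consumers partly malabsorb flavoured milk after prolonged running, and some get diarrhoea. Intake minus urine scores that lost water as kept, and your crossover removes the error only if stool water is equal between drinks.

For the whole collection, note each movement, its consistency and its approximate weight, with zero for none. Then set the lower-urine drink's extra stool against the urine it saves. If the extra is small by comparison, choose that drink. If it comes close to the saving or exceeds it, leave the ranking unresolved unless you can measure stool water and subtract it.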